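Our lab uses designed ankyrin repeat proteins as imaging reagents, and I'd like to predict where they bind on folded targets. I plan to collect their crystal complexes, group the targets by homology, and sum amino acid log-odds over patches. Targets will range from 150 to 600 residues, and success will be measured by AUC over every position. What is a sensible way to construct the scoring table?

Your task contains two discriminations: telling eligible positions from ineligible ones, and picking the true sites among the eligible. A measure taken over every position gives credit for both. If the first is much easier, a table trained only on the second gives up a large share of the available signal.

For you, eligibility means being on the surface. In antibody epitope prediction, a background limited to exposed residues sacrifices the strong compositional contrast with the core, and supplying exposure as another term doesn't entirely recover it. I suspect that your binders would behave likewise, so that a surface-only table could lead you to abandon a workable method. I can't be certain, because their preferences within the surface may be stronger than those of antibodies.

Start with buried residues included in the background. Call target residues within 4 Å of the binder positive, and compare their amino acid frequencies with those of all the rest, using pseudocounts and redundancy weights. Within the training folds, tune the patch radius over 4 to 28 Å and fit an exposure weight. To settle the question for your system, repeat the fitting with a 5% accessibility cutoff on the same folds, and compare AUCs family by family. Switch to the filtered table only if it comes out ahead.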